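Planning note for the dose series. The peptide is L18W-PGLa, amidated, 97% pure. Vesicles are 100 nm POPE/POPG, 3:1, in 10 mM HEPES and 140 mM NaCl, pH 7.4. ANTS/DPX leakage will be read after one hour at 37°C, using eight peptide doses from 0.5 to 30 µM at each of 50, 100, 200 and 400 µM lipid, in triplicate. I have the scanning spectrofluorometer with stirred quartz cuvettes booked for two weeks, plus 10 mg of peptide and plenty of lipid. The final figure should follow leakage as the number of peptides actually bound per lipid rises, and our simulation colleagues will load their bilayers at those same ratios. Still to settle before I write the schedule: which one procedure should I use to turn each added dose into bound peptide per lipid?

The simplest course is to call all added peptide bound. A cationic peptide should bind well to 25% POPG, but 140 mM salt screens the attraction and bound peptide progressively neutralizes the surface. At 30 µM peptide and 50 µM lipid, complete binding is implausible, and a single partition coefficient is doubtful for the same reason.

The four lipid concentrations invite an equal-leakage analysis, in which I plot the dose giving a fixed leakage against lipid concentration and take the slope as the bound ratio. That needs no extra samples, but it requires the same leakage levels to be reached across the series. My top dose at 400 µM lipid is only one added peptide per 13 lipids, and PE-rich bilayers tend to resist pore formation, so the overlap could be narrow. It also assumes that leakage depends only on the bound ratio. Cationic peptides can aggregate or fuse PE/PG vesicles, so leakage might also depend on vesicle encounters. Neither problem is certain, but either could leave the simulators with few ratios or misleading ones.

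Physical separation looks less attractive, since 100 nm vesicles pellet poorly and filters can adsorb peptide. The tryptophan, however, reports binding independently of leakage through its blue shift. DPX quenching and ANTS absorption disappear if I use dye-free vesicles. Scattering is a real risk, but should be manageable at these lipid concentrations with full spectra. The lowest doses will be noisiest, while peptide supply and instrument time are ample.

With moderate confidence, I will use tryptophan emission on dye-free vesicles at the same doses, lipid concentrations, temperature and incubation time. I will fit each spectrum as free plus bound reference spectra, then multiply the bound fraction by added peptide per lipid. I will correct for scattering with vesicle blanks and a fitted baseline, and confirm that the bound reference has stopped shifting in excess lipid.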